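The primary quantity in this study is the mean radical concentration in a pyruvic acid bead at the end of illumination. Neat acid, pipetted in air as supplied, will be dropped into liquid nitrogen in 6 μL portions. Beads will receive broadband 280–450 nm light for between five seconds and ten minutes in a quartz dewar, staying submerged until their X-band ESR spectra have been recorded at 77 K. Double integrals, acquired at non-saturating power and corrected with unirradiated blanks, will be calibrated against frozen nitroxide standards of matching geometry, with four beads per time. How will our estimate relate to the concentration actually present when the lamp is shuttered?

The estimate should match the mean radical concentration present when the lamp is shuttered, within the ordinary uncertainty of quantitative ESR, roughly 10–20%.

The radicals are trapped in a rigid solid at 77 K, where they cannot diffuse and recombine appreciably. Because the beads stay submerged, the population in the spectrometer is essentially the one left at the end of illumination. At non-saturating power, the double integral is proportional to the number of spins, and nitroxide standards at the same temperature and geometry supply the conversion. Dividing the blank-corrected count by bead volume gives the mean concentration, even if more radicals form near the illuminated surface.

Could oxygen dissolved during pipetting make us read low? Air-saturated organic liquids hold roughly 1–2 mM oxygen, against about 14 M pyruvic acid, or around one molecule in ten thousand. Once frozen in place, it can reach only its near neighbours. Moreover, any quenching or scavenging during illumination changes the concentration actually present, which is what we are measuring. To bias the estimate, oxygen would have to remove radicals between shuttering and recording, and that requires mobility it lacks at 77 K. Degassing is therefore unnecessary.

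We will report the mean and standard deviation of the four beads at each time as the end-of-illumination concentration, with no correction for decay. The shortest exposures will have the largest relative errors because their signals lie closest to the blank. Calibration uncertainty will be stated separately, since it scales all points together and leaves the shape of the build-up curve unchanged.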